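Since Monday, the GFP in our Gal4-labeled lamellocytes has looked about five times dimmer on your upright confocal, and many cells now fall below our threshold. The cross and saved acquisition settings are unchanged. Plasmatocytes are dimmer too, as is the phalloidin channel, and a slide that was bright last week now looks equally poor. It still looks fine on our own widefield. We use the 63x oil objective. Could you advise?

This points to our microscope, most likely dried or mixed oil on the 63x objective, since both channels are affected and your slide still looks fine on the widefield. Please bring that slide, and we can check the following in order.

1. We'll compare the 63x with a dry objective, using both the eyepieces and the scanner. If only the 63x is poor, we'll clean it, apply fresh oil, check that any iris is fully open and inspect the front lens for damage. Please clean the old oil off your coverslip too.

2. If the eyepiece view is bright but scans are dim, we'll open the pinhole. A much larger recovery than normal, especially with uneven or asymmetric bead images, suggests misalignment that needs recalibrating. We'll also confirm that the saved settings load the right dichroic and that no DIC prism or analyzer is in the path.

3. If scans remain dim with every objective, we'll measure laser power at the sample. Low power across lines suggests a shared fiber coupling fault, while normal power points to the detection path. Either may need a service visit.

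Meanwhile, keep your slides dark at 4°C and use your widefield for urgent counts, with its own controls. Please don't lower the threshold to compensate, and plan to reimage anything acquired since Monday.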